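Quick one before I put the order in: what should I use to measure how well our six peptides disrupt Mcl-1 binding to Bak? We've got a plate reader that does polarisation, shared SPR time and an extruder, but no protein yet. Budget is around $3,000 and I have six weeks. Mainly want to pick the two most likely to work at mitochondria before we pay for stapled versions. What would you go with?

I'd use competition fluorescence polarisation, which fits your budget and ranks all six on one plate.

1. Order about 200 µg of soluble human Mcl-1 (roughly residues 172 to 327), fluorescein-labelled Bak BH3, unlabelled Bak BH3, S63845 as a positive control and black nonbinding 384-well plates. Allow roughly $1,500 to $2,000, and check peptide lead times today.
2. Titrate Mcl-1 against 5 to 10 nM tracer in PBS with 0.01% Tween-20, then choose a concentration giving 50 to 80% binding.
3. Run 12-point, threefold dilutions from 30 µM in triplicate, with matched DMSO. Read at one and three hours to confirm equilibrium, and include wells without Mcl-1 to catch aggregation or tracer binding.
4. Extrude mitochondria-like liposomes loaded with ANTS/DPX and test each peptide alone. Leakage flags nonspecific lysis, which stapling can worsen.
5. Test the best three by cytochrome c release in digitonin-permeabilised Mcl-1-dependent cells, such as H929, ideally with Bax/Bak knockout cells as a control. This is your best predictor of mitochondrial activity, and the peptides needn't be cell permeable.

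Staple the two that combine potency with Bax/Bak-dependent release, or with clean liposome results if you can't get cells. Save SPR for peptides too tight to separate by polarisation. I'd skip reconstituting Bak and Mcl-1 in liposomes, which could consume the whole six weeks.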